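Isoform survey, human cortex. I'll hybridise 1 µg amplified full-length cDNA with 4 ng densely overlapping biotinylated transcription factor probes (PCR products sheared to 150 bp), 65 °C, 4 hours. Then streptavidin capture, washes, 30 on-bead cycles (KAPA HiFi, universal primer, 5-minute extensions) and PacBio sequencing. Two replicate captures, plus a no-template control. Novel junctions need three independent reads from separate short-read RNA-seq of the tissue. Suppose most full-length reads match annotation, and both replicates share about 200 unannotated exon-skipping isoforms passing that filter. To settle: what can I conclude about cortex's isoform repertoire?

Carried-over probes could prime on cDNA and generate partial strands that recombine. Four nanograms is about 40 fmol, or roughly 1 nM in a 50 µl PCR, against several hundred nanomolar universal primer. Probes also lack universal ends, so their products need a further priming event to amplify exponentially.

Overcycling matters more. Roughly 0.1–1 ng of captured cDNA reaches a microgram plateau in about 10–15 efficient cycles, leaving many cycles in which depleted reagents and abundant products favour template switching. Five-minute extensions limit this without abolishing it, and both replicates would share the bias.

However, switching between isoforms occurs mostly within shared sequence, reshuffling existing junctions. Creating an exact new exon-to-exon join is much rarer, and neither process can put that join into separately prepared short-read libraries. Artefacts are therefore unlikely to explain many of the 200.

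Cortex thus expresses unannotated exon-skipping transcripts of the targeted transcription factors, with about 200 supported isoform models. Their novel junctions are well supported, although linkage to distant alternative exons is less certain, especially for rare reads, and is best checked with fewer cycles. The survey does not establish abundance, completeness or protein function.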